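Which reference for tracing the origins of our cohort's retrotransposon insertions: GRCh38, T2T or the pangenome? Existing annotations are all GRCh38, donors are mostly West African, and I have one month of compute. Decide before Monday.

Use T2T-CHM13v2.0 as your working reference, report GRCh38 coordinates alongside it, and consult the pangenome only for unresolved sources. T2T fills gaps that can hide source elements, while a full graph analysis could consume your month. However, CHM13 is mostly of European ancestry, and some sources active in your donors will be missing from both linear references, so your cohort's own insertions must be candidates too.

I would spend the month this way:

1. In week one, lift your annotations with the published chain files, keeping a list of failures, and download the native T2T RepeatMasker and segmental duplication tracks. Lift insertion flanks, since the element itself may be absent.
2. In week two, build a source catalogue from full-length reference elements, published active sources and your full-length non-reference insertions, each with about 5 kb of flank on both sides.
3. In week three, map transduced sequences to T2T and the catalogue, using minimap2 for long segments and BLASTN for short ones. Keep secondary hits, because related insertions can share a transduction and a strict MAPQ filter will discard them. Hits followed by their own poly(A) tail are probably such copies. SVA 3′ transductions can be too short to map (about 10 bp), so in accurately resolved insertions, compare these with the sequence just after each candidate source's tail, using unrelated flanks to gauge chance matches.
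4. In week four, search unresolved cases against African-ancestry haplotypes from the Human Pangenome Reference Consortium, leaving a few days for reruns. A transduction that maps uniquely with no element beside it often marks a polymorphic source.

If you already have insertion calls, remap only their sequences and flanks, which usually takes hours. If you need to call from reads, time two or three donors before Monday and extrapolate. Should realignment need more than half your allocation, call on GRCh38 and use T2T only for tracing. I would make the pangenome primary only if you already had phased assemblies and a working graph pipeline.

Expect many insertions to remain unassigned on any reference, since only a minority of L1s and SVAs carry transductions and Alus can rarely be traced to one locus.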